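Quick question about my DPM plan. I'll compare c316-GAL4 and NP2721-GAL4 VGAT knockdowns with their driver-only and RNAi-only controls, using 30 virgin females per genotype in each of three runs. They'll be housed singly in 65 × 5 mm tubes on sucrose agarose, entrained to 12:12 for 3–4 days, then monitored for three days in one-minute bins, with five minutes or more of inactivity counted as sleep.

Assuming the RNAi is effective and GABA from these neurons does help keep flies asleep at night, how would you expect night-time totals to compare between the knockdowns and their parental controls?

Starting at the neuron, less VGAT means less GABA loaded into vesicles, and so less inhibition delivered to the mushroom body. Other DPM transmitters can still be released, so you should expect only part of the neurons' sleep-promoting effect to disappear. Both drivers also express outside DPM neurons, and some of a phenotype could arise there. Agreement between the two makes that less likely, as it would require relevant shared expression or similar effects from different cells.

Next, extra wakefulness has to become recorded movement. A fly that is awake but feeding or grooming away from the beam can be scored as asleep, which would hide some of the loss. Conversely, a hyperactive fly could cross the beam more often and appear to sleep less. However, simply walking faster mostly adds counts to minutes that were already active. To remove substantial sleep, the extra movement must repeatedly interrupt spells of five minutes or more, and at night those spells are mostly long bouts of real sleep. A purely motor explanation is therefore unlikely to dominate. You can check it in the same records by comparing counts per waking minute, which should be similar across genotypes.

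Finally, those bouts are summed over the 12-hour night. Entrained virgin females normally sleep for much of that period, leaving plenty of room to detect a decrease, and both earlier awakenings and delayed returns to sleep will reduce the total.

On your assumptions, I would expect both the c316 and NP2721 knockdowns to have lower night-time sleep totals than their respective driver-only and RNAi-only controls, probably with shorter bouts. The reduction should be partial and need not be equal for the two drivers. Each knockdown should fall below both of its parental controls for you to count it as support.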